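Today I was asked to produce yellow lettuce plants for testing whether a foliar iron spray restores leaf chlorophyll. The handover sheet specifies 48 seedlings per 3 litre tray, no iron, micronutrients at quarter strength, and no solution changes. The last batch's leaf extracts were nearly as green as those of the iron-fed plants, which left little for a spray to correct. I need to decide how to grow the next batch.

My instinct is to pack in more seedlings to mop up stray iron, but that could backfire. In hydroponic Arabidopsis, yellowing seems to depend partly on manganese and zinc coming in through transporters induced by iron shortage. Crowding, or diluting both metals, keeps the leaves greener, and this sheet does both. Lettuce takes up iron in broadly the same way, but I have only narrow Arabidopsis evidence, so I must test whether the effect carries over.

First I need the supply per plant, which is concentration × volume ÷ plant number. Each seedling has about 63 ml at quarter strength. That is roughly one twenty-fifth of the manganese and zinc in 400 ml at full strength.

I will make normal Hoagland solution lacking only iron. Sulphate stays sufficient, because sulphur starvation can blunt the uptake response, although that varies with species. I will also put all trays on one renewal schedule. I do not know how much renewal matters, but old solution may run low on manganese and zinc.

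Next I will try 7, 30 and 48 seedlings per tray, with replicate trays and iron-fed partners at each density. I expect the trays of seven to be palest.

After about ten days I will cut discs from leaves grown since transfer and extract them in darkness in pure acetone. From the absorbances at 661.6 and 644.8 nm, 7.05 × A661.6 + 18.09 × A644.8 gives total chlorophyll in µg/ml. Multiplying by extract volume and dividing by disc area puts it on a leaf-area basis.

Whichever density gives the widest gap from its controls becomes the standard for both sprayed and unsprayed trays, and extra plants will mean extra trays. Should everything stay green, I will get leaf manganese, zinc and iron measured before assuming contamination, since colour alone cannot tell me the iron content.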